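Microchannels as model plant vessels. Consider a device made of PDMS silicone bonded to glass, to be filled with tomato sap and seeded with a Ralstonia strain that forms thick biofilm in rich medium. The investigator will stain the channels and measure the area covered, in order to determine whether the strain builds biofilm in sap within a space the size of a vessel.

A nearly empty channel may reflect its wall material. In sap, bare glass can support only microcolonies of an otherwise strong biofilm former. Coating with carboxymethyl cellulose–dopamine increases coverage on glass about sixfold in static assays, and it also helps on PDMS. Whether it acts by resembling vessel cellulose or by improving wetting is unresolved. These effects are known from a single strain and should be checked in each new system.

Where bare devices give little biofilm, prepare coated ones for comparison. Dissolve the conjugate to 20 mg/mL in water, add 20 µL of 1 M NaOH per mL, and leave it in the channels overnight at 37°C. After three water rinses, verify the layer with Calcofluor White. Run both kinds under identical conditions, with cell-free channels of each to measure background stain, and image at least ten fields per condition.

Coating may not suffice. Limited evidence indicates that coated channels give only microcolonies in still sap, most biofilm at slow flow, and less at faster flow. Adopt the coating if it raises background-corrected coverage. If it does not, examine flow, nutrients and time before reporting a negative.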